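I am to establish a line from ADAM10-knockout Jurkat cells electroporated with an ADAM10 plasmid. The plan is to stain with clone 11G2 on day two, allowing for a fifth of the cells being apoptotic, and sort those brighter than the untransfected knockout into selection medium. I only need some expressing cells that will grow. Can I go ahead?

One binding site will be reporting on cells in different states, and wherever it is covered, protein will seem absent. Mouse TMC1, for instance, reaches the cell surface yet takes up little biotin label, probably because its reactive lysines are tucked away.

The equivalent here is that 11G2 barely stains apoptotic T cells even as ADAM10-dependent shedding increases, probably because exposed phosphatidylserine draws its epitope toward the membrane. It couldn't, alone, compare abundance between my live and dying cells.

But what would I lose? Some dying expressers will go to waste, and I don't want those anyway. Hiding an epitope can't make a nonexpresser bright. I'll set the gate on the knockout and sort as planned.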